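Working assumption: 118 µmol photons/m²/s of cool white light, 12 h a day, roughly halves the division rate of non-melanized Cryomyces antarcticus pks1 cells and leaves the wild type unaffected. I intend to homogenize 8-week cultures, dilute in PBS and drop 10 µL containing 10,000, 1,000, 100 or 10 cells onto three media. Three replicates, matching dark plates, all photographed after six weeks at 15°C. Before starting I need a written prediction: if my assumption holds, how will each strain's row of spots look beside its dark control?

The wild type should form matching rows of black spots in light and darkness. The pale pks1 row should be clearly weaker in the light than its own dark control, with thinner growth at 10,000 and 1,000 cells, and tiny colonies or nothing visible at 100 and 10.

Halving the division rate halves the number of doublings, so the difference compounds. Taking a rough, illustrative doubling time of four days, six weeks allows about ten doublings in darkness and five in light. That means roughly thirtyfold fewer cells, making the illuminated row look shifted by one or two dilution steps.

Could six weeks let the illuminated cells catch up? That would require the dark spots to stop growing early. Crowding may narrow the gap in the densest drops, but this fungus grows so slowly that colonies in the dilute drops should still be expanding. Those will give the clearest contrast, and an apparently empty position need not mean that the cells died. Overall growth may differ among the three media, but the direction should be the same.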